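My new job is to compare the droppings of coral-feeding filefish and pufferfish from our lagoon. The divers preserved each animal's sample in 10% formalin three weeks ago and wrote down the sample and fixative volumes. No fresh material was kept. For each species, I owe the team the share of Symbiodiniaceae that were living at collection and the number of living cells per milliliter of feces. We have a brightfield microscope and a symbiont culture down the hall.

I could count whole-looking cells as living, but a dead symbiont can look whole, so that would probably run high. These tubes may hold a better signal. Symbiodiniaceae that enter 10% formalin alive are reported to keep trypan blue out during a short stain, whereas those that died earlier admit it.

That claim has little validation behind it, so controls come first. I will fix healthy and heat-killed portions of our culture, store them for about as long as the samples, and process them identically. The healthy cells should remain brown, the killed ones should go blue, and known mixtures should read correctly. I can adjust staining and homogenization against them. Only if they will not separate do I settle for reporting intactness.

Then I will work through each tube.

1. I homogenize for about five seconds in the fume hood, filter through 120 µm and then 20 µm nylon mesh, and keep what passes.
2. I add 200 µL of 0.4% trypan blue to 300 µL of filtrate, giving 0.16%, and wait five minutes every time.
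3. I make eight hemocytometer counts with the 20× objective. My targets are round cells of about 6–12 µm with visible organelles and a prominent pyrenoid or accumulation body, confirmed at higher power.
4. I tally golden-brown cells as alive at fixation and blue ones as dead beforehand. The live fraction is brown/(brown + blue).
5. I multiply the chamber concentration of brown cells by the fixative dilution and by 5/3 for the stain to get live cells per milliliter of feces.

Each fish is one replicate. A sample without detectable symbionts stays in the density average as zero but has no live fraction.

These numbers will not measure gut survival, because fully digested cells are invisible. Showing that the cells can divide would take unfixed droppings.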